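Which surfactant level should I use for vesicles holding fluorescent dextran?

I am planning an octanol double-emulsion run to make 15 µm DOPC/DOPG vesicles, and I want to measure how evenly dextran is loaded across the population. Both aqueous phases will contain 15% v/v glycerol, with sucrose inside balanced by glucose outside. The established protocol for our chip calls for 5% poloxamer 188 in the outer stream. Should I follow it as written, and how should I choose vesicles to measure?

Yes, follow it as written. There is a known problem with 5% poloxamer, in which droplets burst as their octanol pulls away, but it concerns recipes without glycerol. Even among those, labs get different results, so anyone using one should check survival on their own equipment. You have 15% glycerol on both sides of the membrane, and the customary 5% works in glycerol-containing recipes. Cutting the surfactant would mean redeveloping an established protocol for no expected gain.

Match the osmolarities, let droplet production settle, and allow the usual time for the oil to separate. Include a lipid label in a different color from your dextran so that you can see each membrane and any attached octanol.

As your ordinary quality check, count the filled, oil-free vesicles in several fields. Keep capped ones in a separate category, since they hold dextran too. For the loading measurement, focus at each oil-free vesicle's equator, keep the imaging settings fixed, and record diameter and background-subtracted interior intensity.

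Make up the outer stream at 5% and run the experiment.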